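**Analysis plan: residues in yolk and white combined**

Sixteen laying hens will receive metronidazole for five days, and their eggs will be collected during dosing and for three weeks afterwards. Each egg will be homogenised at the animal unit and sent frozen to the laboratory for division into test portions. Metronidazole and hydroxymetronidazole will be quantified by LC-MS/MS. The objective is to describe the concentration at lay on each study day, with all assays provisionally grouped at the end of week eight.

Keep all homogenates at −20 °C from the day of collection, and replace the single final session with fortnightly runs so that every egg is analysed within a month. Both analytes remain stable under those conditions. Portions will be extracted on the day they are thawed.

Refrigerated holding is excluded because one month at 4 °C typically removes over half of the parent drug and about three quarters of the metabolite. Eggs containing a few micrograms per kilogram could then appear residue-free. Internal standards introduced during extraction do not compensate for this. Extended freezing is also excluded, since losses reach about 15% and 20%, respectively, by three months.

The dataset will record the collection, freezing, thawing and extraction dates for each portion. Any portion found to have been refrigerated for weeks will be frozen and listed with its storage history. A detected residue will count as a lower bound and a non-detect as inconclusive, with no adjustment for average loss. Daily means will be calculated from the correctly stored portions.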